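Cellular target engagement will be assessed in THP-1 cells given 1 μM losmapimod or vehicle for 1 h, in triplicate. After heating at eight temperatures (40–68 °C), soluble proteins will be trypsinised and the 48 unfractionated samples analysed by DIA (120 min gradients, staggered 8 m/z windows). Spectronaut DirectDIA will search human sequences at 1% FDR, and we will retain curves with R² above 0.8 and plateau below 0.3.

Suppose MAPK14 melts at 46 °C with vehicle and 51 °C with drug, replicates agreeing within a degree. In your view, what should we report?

I'll first check whether the drug could run out. One millilitre contains 1,000 pmol of losmapimod, while a million cells contain, very roughly, a picomole of MAPK14 or less. The dose is well above its nanomolar affinity, and an hour should allow entry, so high occupancy is plausible.

Eight evenly spaced temperatures are 4 °C apart. Both midpoints sit within the sampled range, and a 5 °C shift is at least five times the replicate disagreement, so coarse sampling is unlikely to explain it.

Could searching unfractionated samples without a measured library mislead me? It may miss scarce proteins, and the curve filters will discard others, but MAPK14 has already yielded reproducible curves. Long gradients and narrow, staggered windows limit interference, which would have to vary with both drug and temperature to manufacture this shift. Incomplete coverage only limits what I can say about other targets.

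I would report that 1 μM losmapimod for one hour raises MAPK14's apparent melting temperature from 46 to 51 °C, a stabilisation of about 5 °C across triplicates, supporting target engagement in THP-1 cells. The shift doesn't by itself give an affinity or establish that MAPK14 is the only target.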